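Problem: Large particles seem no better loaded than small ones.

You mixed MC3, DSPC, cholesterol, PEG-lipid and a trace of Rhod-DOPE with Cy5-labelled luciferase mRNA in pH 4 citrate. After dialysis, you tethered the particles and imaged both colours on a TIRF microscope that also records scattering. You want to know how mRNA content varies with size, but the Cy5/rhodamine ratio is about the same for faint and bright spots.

A flat ratio is what evenly loaded particles should give with this label. You would expect the ratio to grow with radius if rhodamine stayed in the shell with DSPC. However, premixed Rhod-DOPE tends to follow volume. It is anionic, so the ionizable lipid, which is cationic at pH 4, probably captures it inside along with the mRNA. Dividing one volume signal by another cancels size.

Read your ratio provisionally as mRNA concentration, and confirm the scaling as follows.

1. Obtain radii without using fluorescence. Record scattering in 0–30% iodixanol, normalize to silica beads of known size, and fit radius and refractive index with a Rayleigh–Gans–Debye model. Discard poor fits and sizes where scattering no longer rises with radius.
2. Correct scattering and fluorescence for the evanescent field, which dims large particles. Divide fluorescence by the particle average of exp(−z/d), where z is height and d is the intensity decay length.
3. Set aside particles without Cy5 for separate analysis. They may be about a tenth of the total.
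4. Fit log intensity against log radius to get slopes a for Cy5 and b for rhodamine. A slope near 3 means volume, and one near 2 means area.
5. Predict the ratio change between two radii as (r₂/r₁)^(a−b). Similar slopes account for your flat ratio.
6. Plot log rhodamine against log Cy5, which largely avoids sizing errors. With uniform loading, expect a slope of 1 for a volume label and 2/3 for a surface label.

If you need area, make a batch with labelled PEG-lipid, and check that its slope against radius is near 2. Do not interpret a slight fall in intensity/r³ with size, because radius errors alone produce one.

The evidence is limited to MC3 particles with radii around 70–80 nm. The dye's interior location is inferred from scaling, and the charge explanation has not been tested directly.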